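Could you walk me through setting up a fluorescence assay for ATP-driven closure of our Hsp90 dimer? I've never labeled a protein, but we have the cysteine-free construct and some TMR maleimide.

I'd put one cysteine in each protomer, placed so that closure brings the two TMRs together to stack and quench.

1. Choose two or three exposed N-domain sites about 10 to 15 Å from their counterparts in a closed structure (2CG9 for yeast). Avoid the ATP lid and buried contacts, and make each single mutant, since stacking is hard to predict.

2. Reduce 50 to 100 µM protein with 5 mM DTT for 30 minutes. Desalt into 40 mM HEPES, 150 mM KCl, pH 7.2, because leftover DTT consumes maleimide.

3. Immediately add three to five dyes per cysteine from a 10 mM stock in dry DMSO. Leave for two hours at room temperature in the dark.

4. Quench with 5 mM DTT, spin, and remove free dye and aggregates by gel filtration.

5. Measure labeling in 6 M guanidine, since stacking distorts the spectrum. Use your supplier's extinction coefficient and A280 correction. Aim for at least 0.9 dyes per protomer, as singly labeled dimers stay bright.

6. Check that ATPase activity is close to wild type.

7. Record 250 nM dimer in the same buffer plus 5 mM MgCl2 at 30 °C, exciting at 545 nm and reading at 580 nm. Once it is steady, add 2 mM AMP-PNP and follow for an hour or until it plateaus. Closure should lower emission and raise A520/A555, which is easiest to measure at a few micromolar.

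8. Repeat with ATP, ADP, buffer alone, and AMP-PNP after 20 µM radicicol, which should block closure.

Judge your sites with AMP-PNP, because Hsp90 stays mostly open during ATP turnover, especially the human protein. Use it to confirm the signal's direction too, since a rigid closed site can hold short-tethered dyes close without letting them turn to stack.

If no site responds, use the established yeast FRET assay, with donor on D61C and acceptor on Q385C, mixed to exchange subunits. It needs a second dye but is less sensitive to exact placement.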